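A mouse geneticist would naturally assume that a brain region with near-normal RNA staining and normal behaviour had escaped a receptor deletion. Yet I read that many of its neurons can lack receptor currents. Stained cells probably mask their blank neighbours, and the remainder may suffice for the tasks.

Similarly, a Borrelia mutant that colonises poorly can equal its parent in immunodeficient mice, probably because both approach a maximum burden. A smaller inoculum separates them. In both cases, the outcome seems to level off before the underlying ability does.

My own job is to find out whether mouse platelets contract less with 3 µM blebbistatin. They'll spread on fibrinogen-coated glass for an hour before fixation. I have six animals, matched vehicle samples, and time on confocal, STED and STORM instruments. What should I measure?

Shape could be my equivalent of the mouse's behaviour or the bacterial burden. Human platelets look normal at about half their force, apparently because building the cytoskeleton takes little myosin activity. If mouse platelets do too, I'd wrongly call the drug ineffective.

What mild inhibition does change in human cells is molecular packing. I'll therefore use STED for actin intensity per bundle width and myosin IIA cluster intensity, and STORM for vinculin nanocluster area and density. Dimmer bundles, dimmer myosin and larger, sparser vinculin clusters would fit, with adhesion length barely moving. Since the species is different, I'll pilot this first and check on microposts that force really falls.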